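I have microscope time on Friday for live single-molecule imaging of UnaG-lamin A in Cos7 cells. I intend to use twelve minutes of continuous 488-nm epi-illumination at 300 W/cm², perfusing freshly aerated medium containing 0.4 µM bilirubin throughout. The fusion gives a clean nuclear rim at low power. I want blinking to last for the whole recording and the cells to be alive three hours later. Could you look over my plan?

Replace the aerated perfusion with a generous bath containing an oxygen scavenger and bilirubin. Aeration makes UnaG go dark about five times sooner, and twelve minutes of that light can immobilize unprotected cells. Scavenged medium supports blinking for over 15 minutes and gives more photons per event.

1. Beforehand, prepare phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8, which limits acidification.
2. On Friday, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and your 0.4 µM bilirubin at the last moment.
3. Record with frames of about 160 ms. Expect counts to settle near half their initial level, and reduce bilirubin if spots overlap along the rim.
4. Return the dish to growth medium, then compare exposed and unexposed cells over the afternoon for organelle movement, shape and viability staining.

Your light dose is within the range where this buffer should keep Cos7 cells alive beyond three hours. The protection probably reflects fewer reactive oxygen species, but it does not establish that the cells behave normally.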